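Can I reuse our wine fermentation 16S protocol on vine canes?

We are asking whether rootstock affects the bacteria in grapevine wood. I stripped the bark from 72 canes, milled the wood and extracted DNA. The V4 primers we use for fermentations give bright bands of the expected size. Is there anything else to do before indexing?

Best answer: Yes, because those bands could be almost entirely grapevine. Plastids and mitochondria have rRNA genes that V4 primers also copy.

Reamplify a few extracts with 799F/1193R, which cover V5–V7 and select against plastids. Excise the bacterial band, leaving the larger mitochondrial product behind, then sequence it and count bacterial, plastid and mitochondrial reads. In some woody tissues this removes virtually all host signal, and you would need nothing more. It has not worked equally well for everyone, however, and some tissues remain over 90% host, so test your canes.

Should vine reads persist, get your cultivar's rRNA sequences for the organelles responsible and align them with diverse bacteria. Choose host-specific stretches with melting temperatures above your primers', and order them with 3′ C3 spacers so they cannot be extended. These blockers go into the first PCR. Try 1–2 µM against 0.2 µM of each primer, tuning concentration and annealing temperature together, and retain the size selection.

You may need only a mitochondrial blocker. Where both organelles intrude, blocking both can multiply the bacterial share by twenty or so. Compare about three blocked and unblocked extracts, with a blank, for enrichment and missing taxa before processing all 72 identically.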